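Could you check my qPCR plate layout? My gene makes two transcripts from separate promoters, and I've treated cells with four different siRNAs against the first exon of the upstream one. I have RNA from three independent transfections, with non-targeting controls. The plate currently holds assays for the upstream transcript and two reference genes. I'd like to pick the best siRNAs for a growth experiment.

Add the downstream transcript to the plate for every siRNA. Even with its own promoter and no matching sequence, it may reproducibly rise or fall. Such shifts are common, differ in direction between siRNAs, and are usually smaller than the target's, so your layout would miss how the balance is skewed. Calculate 2^(−ΔΔCt) for the target (T) and downstream transcript (S), then report both with T/S. Choose siRNAs that bring T and T/S clearly below one, even if S moves. If both transcripts drop about equally, you have whole-gene knockdown.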